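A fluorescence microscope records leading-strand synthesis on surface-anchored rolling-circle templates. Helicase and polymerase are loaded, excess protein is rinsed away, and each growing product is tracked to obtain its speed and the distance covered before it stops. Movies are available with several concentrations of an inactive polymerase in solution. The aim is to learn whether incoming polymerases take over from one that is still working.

Begin with what ends a run.

1. A rinsed fork moves at speed v and stops spontaneously at rate k₀. Its run lengths are approximately exponential, with mean L = v/k₀. This rate belongs to the whole complex. It cannot be taken from the polymerase's lifetime on bare DNA, because the helicase may hold it far longer.

2. Dead polymerase at concentration c adds a second route if it displaces the resident. Independent rates add, giving v/L = k₀ + k_ex·c. The obvious analysis therefore reads k_ex from the slope of v/L against c.

3. Dead enzyme that arrives after the resident has left contributes nothing to that slope, because the run was already over. A flat plot is thus compatible with replacement after dissociation.

4. Dead enzyme may also bind and stabilize the helicase, making k₀ a function of c. Then L ≈ v/(k₀(c) + k_ex·c). At constant speed, runs lengthen whenever k₀(0) − k₀(c) exceeds k_ex·c. The slope now mixes two opposing effects, and the mutant titration alone cannot separate them.

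5. The essential extra measurement uses active enzyme at the same c. If it binds equally well and takes over without a visible break, it supplies the same stabilization while its exchanges end no runs. Hence v/L_active ≈ k₀(c).

6. Subtraction gives k_ex ≈ (v/L_dead − v/L_active)/c, using each condition's own speed. Equal lengthening gives a value near zero and suggests stabilization. A positive value suggests exchange, but can overstate displacement if active enzyme also fills vacancies too quickly to see.

7. Obtain each L from uninterrupted runs, excluding bins below the resolution measured on inactive molecules. The mutant should also lack exonuclease activity.

8. Test the interpretation independently. Longer unwinding when mutant is added to helicase alone supports a falling k₀. Bulk products that grow normally under saturating mutant, then stop near the unchallenged single-molecule total length, favor replacement after dissociation.

These conclusions cover only the strand and concentrations examined, and helicase binding remains inferred.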